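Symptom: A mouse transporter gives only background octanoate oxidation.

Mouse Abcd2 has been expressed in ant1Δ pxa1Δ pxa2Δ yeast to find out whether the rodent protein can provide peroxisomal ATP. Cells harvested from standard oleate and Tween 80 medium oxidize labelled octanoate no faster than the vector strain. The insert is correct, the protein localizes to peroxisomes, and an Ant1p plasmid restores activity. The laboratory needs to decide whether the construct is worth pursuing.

Likely cause: The growth medium may be hiding activity. Human ABCD2 accepts oleoyl-CoA made from oleate, and this apparently competes with ATP. A mouse protein with similar preferences could be masked in the same way. Washed cells remain affected, and rescue by Ant1p shows only that the assay works.

Remedy: Grow the cells on ethanol without added fatty acids. Removing the competitor matters more than full induction, and adequate β-oxidation capacity remains.

1. Check that the promoter functions without oleate. CTA1 is suitable.
2. Keep test and vector strains in selective 0.5% glucose medium for 24 hours or longer.
3. Transfer to 2% ethanol containing yeast nitrogen base (6.7 g/L), yeast extract (1 g/L), potassium phosphate (25 mM, pH 6) and necessary supplements. Exclude both oleate and Tween 80, which is an oleate ester. Grow overnight at 28°C.
4. Wash the cells and adjust to an OD600 of 1 in glucose-free NaCl (9 g/L).
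5. Make a tenfold dilution in saline containing MES (50 mM, pH 6) and [1-¹⁴C]octanoate (10 µM). Seal the vials and hold at 28°C for one hour.
6. Add perchloric acid, then collect CO₂ overnight in NaOH.
7. Sum the labelled CO₂ and acid-soluble products, and divide by the product of time and cell number. Compare with the vector strain grown on ethanol.

Verification: Supplement duplicate cultures with oleate, which should reduce the advantage over vector if competition is responsible. Since oxidation also requires CoA, confirm a positive with peroxisomal ATeam, subtracting the nonbinding sensor's ratio and checking that cytosolic ATP is comparable.

Caution: Even for human ABCD2, the evidence is limited to oxidation in intact cells, and the mouse protein may differ. A new carbon source can also shift metabolism and expression, so check protein levels in both media.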